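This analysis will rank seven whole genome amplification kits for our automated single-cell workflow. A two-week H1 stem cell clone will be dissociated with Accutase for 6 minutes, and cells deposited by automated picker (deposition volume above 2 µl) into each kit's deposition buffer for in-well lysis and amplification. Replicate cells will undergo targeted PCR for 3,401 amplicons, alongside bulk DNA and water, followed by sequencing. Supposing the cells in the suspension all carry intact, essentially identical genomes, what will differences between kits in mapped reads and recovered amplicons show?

With equivalent starting genomes and a shared targeted PCR, consistent differences between kits will reflect how well each turns a deposited cell into usable template. A higher mapped fraction will indicate that less sequencing is spent on artefacts, and more recovered amplicons will indicate less dropout across the panel. Recovery will be compared at equal read depth, with bulk DNA defining which amplicons can work and water defining background.

The feature most likely to complicate that reading is the deposition volume. Single-cell lysis reactions often occupy only a few microlitres, and kits differ in how much carried-over liquid they allow. As a rough example, adding 2.5 µl instead of 1 µl to 2 µl of lysis mix lowers the final reagent concentrations by a third. That could impair lysis or amplification in a small-volume kit while leaving a kit designed for a larger input unaffected. Using the same picker throughout therefore does not guarantee the same effect on every chemistry, and a kit could score lower here than it would with cells picked by hand in a minimal volume.

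For that to invalidate the comparison, however, the aim would have to be each kit's best achievable performance. Our aim is to choose a kit for this automated workflow, where every future cell will arrive in the same volume. A kit that tolerates it poorly will also perform poorly in routine use, so any such penalty belongs in its score.

The straightforward reading therefore holds. Kits will be ranked by amplicons recovered per cell, supported by mapped fraction and consistency, with failed cells included and differences within the replicate scatter treated as ties. The leading kit will be the best choice for our picker and panel.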